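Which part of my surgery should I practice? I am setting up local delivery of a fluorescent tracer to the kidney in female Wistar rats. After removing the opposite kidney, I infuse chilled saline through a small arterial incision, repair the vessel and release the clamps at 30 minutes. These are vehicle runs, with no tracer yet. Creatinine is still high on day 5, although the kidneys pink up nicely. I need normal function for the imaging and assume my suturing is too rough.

Test your vehicle before blaming your hands. In male rats, 30 minutes of warm, blood-filled ischemia is mild, with function improving by day 3. Adding a cold saline flush can raise the creatinine peak and keep tubules necrotic through day 5. Cooling only helps with a suitable fluid: saline does similar damage at 4 and 15 °C, whereas histidine-tryptophan-ketoglutarate (HTK) preservation solution does less, particularly at 4 °C.

1. Make HTK at 4 °C your working vehicle, provided the tracer is compatible.
2. Compare it with saline under identical surgery, running each at 4 and 15 °C. Include shams, clamping alone, and incision and repair without infusion. That last group tests your suturing. Give every ischemic group the same clamp time.
3. Use a pilot to estimate d, the day 1 creatinine difference between saline and clamping alone, and s, the standard deviation. You need about 16(s/d)² + 1 rats per group, plus losses, for 80% power at α = 0.05. Expect saline to be worse, but test two-sided.
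4. Sample creatinine and urea at baseline and on days 1, 3 and 5. Allow extra rats for necrosis scoring on each postoperative sampling day. Sections differ most on days 3–5, as unflushed kidneys heal.
5. If you blot for ezrin, a membrane-cytoskeleton linker that can drop by about a third after flushing, use the removed kidney as the reference. Normalize to protein disulfide isomerase, because cold may disturb actin and tubulin.
6. Confirm that shams stay normal and clamp-only rats are recovering by day 3. If HTK rats then do better than saline rats, the fluid is implicated. If repair alone causes trouble, work on technique.

Support for this is narrow, and results elsewhere are mixed. It may not hold in females or your strain, so do run the comparison. Don't assume HTK will beat no infusion or that body-temperature saline is safe.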